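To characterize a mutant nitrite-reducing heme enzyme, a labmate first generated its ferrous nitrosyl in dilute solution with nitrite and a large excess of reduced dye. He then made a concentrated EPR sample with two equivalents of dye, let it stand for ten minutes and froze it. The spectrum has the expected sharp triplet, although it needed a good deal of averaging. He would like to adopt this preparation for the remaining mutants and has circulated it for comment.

The preparation needs an NO donor and a longer incubation. When a nitrosyl slowly loses NO, abundant reductant hides the loss by regenerating it. In a concentrated sample, that turnover drains the dye, and half to two thirds of the signal can go missing. Excess free NO reverses the dissociation.

Mutants can also be slow, probably because proximal ligand loss has to draw an unfavorable reduction along. The fraction formed is 1 − 2^(−t/t½), so a 30-minute half-life would give only a fifth at ten minutes.

He should revise the protocol as follows.

1. Make a 20 mM stock of DEANO (diethylamine NONOate) in anaerobic dilute NaOH at pH 11 or above. Neutralization starts NO release.
2. Rehearse the ratios below with about 10 µM enzyme in a capped 1 mm cuvette. Find when the rise at 375–380 nm and the fall near 410 nm stop after donor addition. Dye absorbance is a poor guide because it also tracks turnover.
3. Set up duplicate samples of 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate in anaerobic 50 mM HEPES, pH 7.
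4. After 30 minutes, freeze one. Add about 30 equivalents of DEANO, roughly 1.8 mM, to the other and record the dilution.
5. Keep it capped for 60 minutes, or the rehearsed time, and freeze anaerobically.
6. Record both near 100 K without saturation and double-integrate against Cu-EDTA. The donor should raise intensity toward one spin per active site while barely altering the shape.
7. Simulate the five-coordinate signal, a triplet at g = 2.01 with a broad feature near 2.07, along with any six-coordinate component, since the donor may shift their proportions.

These conditions are not optimized, and evidence for full occupancy is limited, so he should count spins for each mutant. The mainly five-coordinate product may lie off the catalytic cycle. Proteins that quickly form a stable nitrosyl need neither donor nor delay.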